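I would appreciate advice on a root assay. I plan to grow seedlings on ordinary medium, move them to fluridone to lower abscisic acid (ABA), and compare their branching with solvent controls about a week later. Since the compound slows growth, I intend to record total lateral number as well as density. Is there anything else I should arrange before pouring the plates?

Yes, dot the plate at every root tip when you transfer, and photograph daily. Expect more laterals above the dot and far fewer below it. Total number can hide both changes, while density confounds them with stunting.

After three or four days, tabulate emerged laterals and length for each region against the same region on solvent. An excess above the dot is a true increase in number. For an overall density, use emerged laterals divided by the distance between the root–shoot junction and the youngest emerged lateral.

Be cautious about crediting ABA. The gain seems to follow a brief auxin rise, so assay roots without shoots within 24 hours. A week-long endpoint mixes that phase with later carotenoid shortage, though you should verify the schedule locally. Test ABA and strigolactones through add-backs and inhibitor-treated mutants, and confirm the target with a second phytoene desaturase inhibitor. Retinal at about 20 µM is also worth trying, with elongation scored by day two, although its depletion remains unproven.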